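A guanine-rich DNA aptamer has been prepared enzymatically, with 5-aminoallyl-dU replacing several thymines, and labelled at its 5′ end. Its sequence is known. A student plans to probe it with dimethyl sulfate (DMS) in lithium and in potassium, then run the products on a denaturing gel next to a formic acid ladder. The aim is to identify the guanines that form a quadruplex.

**Question 1. Which residues should give bands, and why does it matter?**

Writing X for aminoallyl-dU, expect A+G+X in the ladder and G+X with DMS. Although X stands in for thymine, it is cleaved in both reactions after piperidine treatment. If the student expects gaps there, each X passed on the way up the gel moves later assignments toward the 3′ end, by one purine in the ladder or one guanine with DMS. An X next to a protected tract may also pass for an exposed guanine.

**Question 2. How should the experiment be run and scored?**

First, list every expected band, remembering that destroying residue n leaves a labelled piece n−1 nucleotides long. Anneal matched samples in 50 mM potassium chloride and in 50 mM lithium chloride, which disfavours quadruplexes. Apply about 1% DMS for two minutes at room temperature, adjusting to leave most strands uncut. Quench, precipitate, and heat in 1 M piperidine at 90 °C for 30 minutes. Load these alongside untreated DNA, a piperidine-only control and a formic acid ladder of the same modified strand.

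Number from a distinctive cluster, as short fragments can be lost. Call ladder-only bands A, and identify shared bands as G or X from the sequence. Subtract background and normalise to total lane signal. At guanines only, calculate protection as 1 − (potassium intensity / lithium intensity). Mark X separately.

**Question 3. How can the assignments be verified?**

Resolved ladder bands should equal the count of A, G and X, with gaps at C and unmodified T. An X band with piperidine alone shows that cleavage needs neither DMS nor acid, but a clean control does not exclude X bands elsewhere. If doubt remains, probe an all-thymine version and compare patterns, since mobilities may differ. Checking matters because the evidence is a qualitative observation on one aptamer, with mechanism and relative band strength unknown.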